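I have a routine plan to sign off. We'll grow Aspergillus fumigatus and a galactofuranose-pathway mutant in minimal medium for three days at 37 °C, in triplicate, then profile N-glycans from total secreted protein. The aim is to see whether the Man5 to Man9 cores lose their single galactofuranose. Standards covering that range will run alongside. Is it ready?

A knockout tested in one plain medium makes me pause, since losing a pathway changes nothing where the organism has no occasion to use it. That's the trouble with Och1 in this fungus. Its glycans appear in Sabouraud broth but are undetectable in minimal medium, probably for lack of expression, so parent and mutant look the same.

For that to catch us, the parent would have to lack the product we're following. But we're following the cores, which are the main peaks in minimal medium and mostly carry one galactofuranose. The mutant has something to lose, and its loss would shift those peaks.

Minimal medium suits this job and keeps foreign glycans out. I'll approve the triplicates as written, and we'll compare each strain's core peaks with the standards.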